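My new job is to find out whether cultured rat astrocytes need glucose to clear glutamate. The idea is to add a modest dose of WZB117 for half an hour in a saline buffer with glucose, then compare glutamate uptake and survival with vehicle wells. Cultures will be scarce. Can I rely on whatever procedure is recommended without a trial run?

I can rely on the logic: if the drug lowers respiration, poorer uptake won't prove a glucose requirement. I can't borrow a dose. WZB117 cuts respiration at 1 µM yet stops glycolysis only at 100 µM, but that is in activated human CD4+ T cells, briefly treated without serum, and labs' findings differ. My astrocytes need checking.

I'll spend one culture titrating against vehicle, tracking oxygen consumption and acidification before and after glucose. Unless a nonlethal dose mostly blocks glycolysis, with respiration unchanged beforehand and no lower afterwards, I'll try withdrawing and resupplying glucose instead.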